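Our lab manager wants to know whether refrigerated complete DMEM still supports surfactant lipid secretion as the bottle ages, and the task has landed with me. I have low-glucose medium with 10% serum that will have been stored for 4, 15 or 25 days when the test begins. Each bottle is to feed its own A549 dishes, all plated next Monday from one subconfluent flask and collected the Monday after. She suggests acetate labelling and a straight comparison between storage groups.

Seeing 15 and 25 days beside A549 makes me check what is getting old. When the monolayer itself goes that long without passage, secretion falls, phosphatidylglycerol synthesis fades and many cells die, probably from crowding. Here those numbers belong to the bottles. Every culture will be seven days old, which is about when secretion per unit protein is highest. Her straight comparison is the right design, and I will run it as follows.

1. I will seed about 200,000 cells in each 90 mm dish, with replicate dishes for every bottle and unlabelled wells at matching density.
2. I will feed on day 3, keeping each dish on its assigned medium.
3. On day 5, I will move all the assay dishes into one batch of serum-free medium containing 0.5 µCi/mL carbon-14 acetate. The unlabelled wells get the same change without isotope.
4. On day 7, I will collect the medium, record its volume and spin out floating cells. I will harvest the monolayer and save a portion for a protein assay.
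5. I will extract and count the medium lipids, then separate the cellular lipids by thin-layer chromatography. I want total incorporation alongside each lipid's percentage, because a share can grow while the amount shrinks.
6. I will calculate secretion as lipid counts per millilitre multiplied by medium volume and divided by the dish's cell protein. Cell counts will let me check the pattern per cell.
7. I will stain the unlabelled wells with annexin V and propidium iodide, my routine check that lipid in the medium has not leaked from dying cells.

After repeating this with independent bottles and platings, I will express each group relative to the freshest medium. A consistent difference can be reported as an effect of storage, with no allowance needed for culture age.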